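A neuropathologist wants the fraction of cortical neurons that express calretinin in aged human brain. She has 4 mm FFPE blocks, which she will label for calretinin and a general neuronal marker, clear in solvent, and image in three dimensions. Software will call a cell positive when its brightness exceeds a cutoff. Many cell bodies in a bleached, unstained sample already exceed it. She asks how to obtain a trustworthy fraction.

Write a cell's brightness as I = S + P + B, where S is antibody signal, P is pigment, and B is other background. A large P creates false positives.

Copper reduces pigment to a fraction q. Applied after labeling, as is customary for sections, it also reduces a block's signal to a fraction r, giving I = rS + qP + B. The signal-to-pigment ratio changes by r/q, which need not exceed one, and weakly positive cells may be missed.

Applied before labeling, copper meets no bound fluorophores. Since pigment suppression endures through staining and clearing, ideally I = S + qP + B, and the ratio improves by 1/q.

She should therefore bleach, wash, and incubate for three hours in darkness in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Antibodies come only after three PBS washes, lasting an hour, an hour, and a night.

The value of r is uncertain and laboratories' findings disagree, so she should confirm on identically imaged treated and untreated pieces that S holds as P falls. She can then set the cutoff from pretreated no-primary controls and divide positive neurons by all neurons.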